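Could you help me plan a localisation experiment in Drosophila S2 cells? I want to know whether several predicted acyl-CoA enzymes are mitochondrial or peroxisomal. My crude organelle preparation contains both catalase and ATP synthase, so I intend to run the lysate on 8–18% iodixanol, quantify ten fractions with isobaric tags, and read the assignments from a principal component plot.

A quick reading of that plot could label peroxisomal enzymes as mitochondrial, because your gradient may band the two organelles close together. Nor does finding both in one crude preparation rule out pelleting. Across many pellets, their proportions can differ clearly, probably because mitochondria reach larger sizes and sedimentation rises with the square of diameter.

I would try differential centrifugation first.

1. Break the cells gently with a ball-bearing homogeniser in isotonic sucrose without detergent. Spin out surviving cells at 200 × g.
2. Pellet each successive supernatant harder. A reasonable starting series is 1,000, 3,000, 5,000, 9,000, 12,000, 15,000, 30,000, 79,000 and 120,000 × g. Retain the last supernatant too.
3. Blot all ten fractions for catalase and ATP synthase, alongside fractions from a trial gradient. This matters because the advantage rests on limited human cell evidence, and iodixanol behaves differently between laboratories. For mouse liver, pelleting and then a denser gradient works well, with peroxisomes at the heavier position. Let your fly markers decide.
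4. Prepare three replicates, give each its own multiplex, and scale every protein's signals to total one.
5. Look beyond the first two components before concluding that anything overlaps.
6. For each organelle pair, calculate the mean Euclidean distance between their markers over all ten fractions. Divide it by each set's mean internal distance separately. A ratio around one signals trouble.
7. Scrutinise the likeliest failures, which are peroxisomes with endoplasmic reticulum (ER), ER with plasma membrane, and lysosomes with mitochondria. Include endosomal markers, since they can mimic peroxisomes.
8. Combine inseparable classes, train your classifier, and check its marker F1 scores by cross-validation.

Expect only a little over a third of proteins to get a confident single location, and leave ambiguous enzymes unassigned.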